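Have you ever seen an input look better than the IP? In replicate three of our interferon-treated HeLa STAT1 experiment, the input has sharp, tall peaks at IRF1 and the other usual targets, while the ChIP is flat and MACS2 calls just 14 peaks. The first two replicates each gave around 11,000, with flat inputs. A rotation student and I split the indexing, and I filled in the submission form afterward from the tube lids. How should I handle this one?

This is almost certainly a swap between the input and ChIP. A failed IP would explain a flat ChIP, but it wouldn't put tall peaks at STAT1 targets in the input.

The likeliest cause is reversed indexes on the submission form, followed by tubes or index primers being exchanged during library preparation. Compare the facility's sample sheet with both sets of bench notes and the lids. Check any DNA concentrations from before library preparation too, since input usually has far more.

Then rerun MACS2 with the two files reversed. You should get thousands of peaks, enriched for the expected GAS or ISRE motifs and largely shared with the first two replicates. Correlate all six libraries over those earlier peaks, where the supposed input should cluster with the ChIPs. Check everything else indexed that day as well.

If the records confirm a simple swap, correct the metadata, keep the original files and use the replicate. If they're silent but the data are unambiguous, I'd still relabel, disclose it and show that the conclusions hold without replicate three. If other samples could be involved, remake the libraries from leftover DNA after checking IRF1 enrichment by qPCR, or repeat the ChIP.

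Next time, fill in the index sheet before pipetting.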